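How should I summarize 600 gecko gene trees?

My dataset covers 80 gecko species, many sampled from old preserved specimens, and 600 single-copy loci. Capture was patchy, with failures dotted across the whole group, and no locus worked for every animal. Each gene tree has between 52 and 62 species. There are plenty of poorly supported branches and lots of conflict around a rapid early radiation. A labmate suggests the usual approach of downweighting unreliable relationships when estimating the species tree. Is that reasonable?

Yes, use hybrid weighted ASTRAL. The time to hesitate is when scattered absences reach roughly 80% of species per gene. There it can trail unweighted ASTRAL-III, and you would run that program together with Asteroid and unweighted ASTER. For your geckos, that would mean trees with about 16 tips or fewer.

Yours have 52 to 62, so only about 23–35% of species are absent. That is comfortably within the range where discounting unreliable quartets generally improves accuracy. The exact crossover is uncertain, but you are far from it. Your failures are also dispersed, so the preference for support-weighted ASTRID with clade-restricted loci does not apply.

Leave the weak branches in place and compute aBayes supports for every gene tree. Convert each value s to (3s − 1)/2, which maps one third to zero and leaves one unchanged. Then run hybrid weighted ASTRAL on all 600 trees, retaining their branch lengths. For a routine second opinion, weighted ASTRID takes very little time, and you can note any clades on which the two disagree.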